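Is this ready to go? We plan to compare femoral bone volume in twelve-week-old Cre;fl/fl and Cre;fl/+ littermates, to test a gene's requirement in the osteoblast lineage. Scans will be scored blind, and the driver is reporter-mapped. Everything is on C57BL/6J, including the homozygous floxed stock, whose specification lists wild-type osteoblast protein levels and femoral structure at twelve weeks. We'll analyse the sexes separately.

Your mutants differ from controls both in the deletion and in how much engineered DNA they carry, and the way a change is built can masquerade as the change itself. In Streptomyces, a yield gain credited to an extra gene cluster may really reflect where it was inserted.

For conditional mice, the danger is an allele that barely functions even without Cre, which intronic sites, cassette removal and normal qPCR don't rule out. A systemic defect would then be mistaken for one originating in bone.

That requires Cre-negative homozygotes to be impaired. Your stock is exactly that genotype, and its protein and anatomy are normal in the tissue, age and background you'll use. Go ahead with your two groups, which are already matched for the driver. Compare littermates within each sex, and read a difference as support for a requirement in the recombined lineage.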